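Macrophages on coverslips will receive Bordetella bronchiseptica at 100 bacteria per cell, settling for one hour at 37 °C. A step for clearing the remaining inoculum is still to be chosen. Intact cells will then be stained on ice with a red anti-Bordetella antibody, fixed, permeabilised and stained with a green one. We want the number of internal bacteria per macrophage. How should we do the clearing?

Uptake counts are vulnerable to anything that stays stuck outside, because attachment can masquerade as incorporation. Loose pigment on a purified photosynthetic complex, for instance, is read as built-in pigment because a spectrum sums the two. Colony assays with this bacterium suffer similarly, which is why their 30-minute gentamicin step needs titrating and can require about 1 mg/mL.

The confusion depends on a readout that is blind to position. Your first antibody reaches only exposed bacteria, so each one left on the surface identifies itself in red. Ordinary rinsing is therefore enough, with no antibiotic.

1. Rinse three times with cold PBS to remove free bacteria and halt uptake.
2. Apply the red antibody on ice, wash, and fix in 4% paraformaldehyde.
3. Permeabilise and apply the green antibody.
4. Count green-only bacteria as internal, and divide by the number of macrophages scored.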